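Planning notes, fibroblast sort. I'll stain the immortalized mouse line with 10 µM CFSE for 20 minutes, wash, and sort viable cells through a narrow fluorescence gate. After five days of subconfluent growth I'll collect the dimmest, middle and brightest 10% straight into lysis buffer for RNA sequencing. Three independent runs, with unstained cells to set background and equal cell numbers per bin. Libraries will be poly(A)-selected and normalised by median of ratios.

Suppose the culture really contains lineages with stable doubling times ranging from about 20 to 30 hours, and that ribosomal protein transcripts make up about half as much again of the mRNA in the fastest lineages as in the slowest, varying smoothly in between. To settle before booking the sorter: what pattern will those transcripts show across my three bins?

CFSE dilution was developed on lymphocytes, which start small and uniform, label evenly, and keep their labelled protein well enough for division to dominate the signal. Fibroblasts vary much more in size and therefore in loading, but your narrow starting gate largely supplies that uniformity. Over five days, a 20-hour lineage divides six times and a 30-hour lineage four times, leaving about 1/64 and 1/16 of the dye. That gives a fourfold spread to sort on. Unequal partitioning will blur the generation peaks, but you only need the tails, and 10 µM labelling should leave useful signal over your unstained background.

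Fibroblasts are also metabolically active, so they could lose dye through efflux or protein turnover without dividing. However, unbound dye leaves early, and the rest is covalently attached to proteins and unavailable to pumps. Turnover does dim the cells, especially in the first day, but a loss shared by all lineages preserves their order. To erase the pattern, slow lineages would have to lose about four times more of their signal by this route than fast ones, which is unlikely within one subconfluent line. Smaller differences will just mix the bins somewhat.

Normalisation could hide a uniform rise in RNA per cell, but you have specified a change in the share of mRNA. Ribosomal protein transcripts are polyadenylated, and their roughly eighty genes are too few to move a median taken over thousands, so that change survives.

You should see a graded pattern, with ribosomal protein transcripts highest in the dimmest bin, intermediate in the middle and lowest in the brightest. Because the bins are imperfect samples of the extremes, my rough estimate for dim over bright is 1.2 to 1.4-fold, approaching 1.5 with very clean separation. The shift will be modest per gene but consistent across the set, so go ahead and book the sorter.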